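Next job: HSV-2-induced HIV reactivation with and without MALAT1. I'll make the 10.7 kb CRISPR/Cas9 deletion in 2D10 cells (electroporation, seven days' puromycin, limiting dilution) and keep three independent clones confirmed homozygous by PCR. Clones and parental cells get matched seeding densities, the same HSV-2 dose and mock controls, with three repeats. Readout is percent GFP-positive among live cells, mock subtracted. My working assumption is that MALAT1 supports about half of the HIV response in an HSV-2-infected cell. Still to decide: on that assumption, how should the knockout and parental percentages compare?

The denominator is all live cells, so the readout is roughly the fraction infected with HSV-2 multiplied by the fraction of those that turn on GFP. The knockouts have also been through electroporation, puromycin and cloning, which the parental cells have not. Could they simply be harder to infect?

To mimic the predicted effect, infection would have to fall by about half across all three clones, and to hide it, infection would have to double. Electroporation stress and puromycin will be weeks behind them by the time the clones have expanded, and neither selects for herpesvirus entry or resistance. Jurkat subclones do vary, but chance differences should scatter among independent clones, and an odd one should stand out. Dose and density are matched, and I have no specific reason to expect a shared twofold shift. That possibility doesn't alter my prediction.

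Taking the response to mean the chance that an infected cell becomes GFP-positive, the knockouts should give about half the parental percentage after each line's own mock is subtracted. For illustration, if parental cells go from 2% to 22%, a net 20 points, a knockout with the same background should reach about 12%, a net 10.

I'll plot each clone separately against the parental cells from the same repeat. I expect knockout-to-parental ratios scattered around 0.5, with reactivation reduced but still clearly above mock.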